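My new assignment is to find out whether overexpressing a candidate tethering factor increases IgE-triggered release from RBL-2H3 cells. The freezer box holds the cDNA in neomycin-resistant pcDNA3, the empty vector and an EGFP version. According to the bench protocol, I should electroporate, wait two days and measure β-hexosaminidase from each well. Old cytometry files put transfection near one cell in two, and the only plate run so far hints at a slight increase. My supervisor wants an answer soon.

With every second cell secreting without the construct, I would lose roughly half the effect. Stable lines would take too long, but just one day of G418 can leave almost 90% of survivors expressing, which may make a faint increase clear. I will electroporate double quantities, rest the cells for 24 hours, and keep both candidate and empty-vector cultures in 0.6 mg/ml for another 24. After washing, I will compare release from equal viable counts. Since the evidence for this timing is slim, I will first confirm enrichment using the EGFP plasmid.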